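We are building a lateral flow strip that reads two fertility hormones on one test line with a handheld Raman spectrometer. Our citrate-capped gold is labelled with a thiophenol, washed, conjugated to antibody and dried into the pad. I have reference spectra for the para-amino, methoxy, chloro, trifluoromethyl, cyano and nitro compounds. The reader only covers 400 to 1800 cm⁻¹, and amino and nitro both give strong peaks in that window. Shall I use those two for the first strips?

Keep nitro, but try trifluoromethyl as its partner. Whatever reads the strip, your gold must first remain suspended between labelling and conjugation. During that interval it depends on surface charge, some of which disappears as thiols replace citrate. An electron donor such as amino can bring the whole batch down despite being hydrophilic.

Work through the choice in this order.

1. List the Hammett para constants, since higher values predict better charge retention. Yours are nitro 0.78, cyano 0.66, trifluoromethyl 0.54, chloro 0.23, methoxy −0.27 and amino −0.66. Drop the last two.
2. Apply your spectral limits to the remainder. Cyano's distinctive 2225 cm⁻¹ band lies outside your window, making trifluoromethyl next in line.
3. Record each tag separately on the handheld reader. If trifluoromethyl overlaps nitro too heavily, examine chloro.
4. Centrifuge and resuspend each labelled colloid alongside unlabelled gold. Conjugate only batches that remain red and retain the control's peak absorbance.

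Support for this ordering comes from a narrow range of conditions, so repeat the last step whenever you change particle size, pH or thiol dose.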